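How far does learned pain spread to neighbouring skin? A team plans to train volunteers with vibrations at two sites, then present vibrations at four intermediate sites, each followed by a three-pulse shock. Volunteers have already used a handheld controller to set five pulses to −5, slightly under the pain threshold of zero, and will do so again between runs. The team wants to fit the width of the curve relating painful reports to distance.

First pilot the shock within the real task, seeking about 50% painful reports across cues. To see why, write the rating at distance x as −5 − s + b + g(x), where s is relief from fewer pulses, b is extra pain outside self-adjustment, and g is learning. Because b can exceed 5 + s, every site may usually hurt, compressing the curve against its ceiling. Readjusting leaves b intact, and higher chosen currents may bring higher ratings. Since b is poorly characterized, answer any overshoot by trying −10 or two pulses and repiloting before fitting widths.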